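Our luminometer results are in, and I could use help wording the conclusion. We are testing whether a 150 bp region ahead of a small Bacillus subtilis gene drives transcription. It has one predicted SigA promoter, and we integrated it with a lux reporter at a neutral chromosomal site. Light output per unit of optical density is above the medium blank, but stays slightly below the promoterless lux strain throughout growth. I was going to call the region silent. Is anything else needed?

Yes, you need one more strain. The promoterless strain shows how much light the cassette makes without your DNA. Adding the region could cut read-through or change the lux message, so its own background may be lower, leaving room for a real promoter beneath the control curve. At present, the result is inconclusive.

First, confirm the start site if you can, and inspect both strands for other candidates. SigA recognizes the same kind of −10 element as sigma-70, so replace the conserved −11 adenine with thymine in each candidate. Integrate this otherwise identical construct at the same site.

Next, grow independent cultures of all three strains on one plate. At a cell density chosen beforehand, subtract the mutant's mean normalized light output from the intact region's. The standard error is the square root of their summed squared standard errors.

If the mutant is reliably dimmer, call the region active and look for a transcript that the mutation abolishes. If it is not, say only that the tested element showed no detectable activity under these conditions.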